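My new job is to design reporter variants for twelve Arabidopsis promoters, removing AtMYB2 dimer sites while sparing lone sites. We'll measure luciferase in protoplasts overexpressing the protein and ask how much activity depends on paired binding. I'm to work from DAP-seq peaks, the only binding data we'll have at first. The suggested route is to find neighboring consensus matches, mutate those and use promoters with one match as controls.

Everything depends on my labeling the lone sites correctly. With AtMYB2 copies facing outward 0–1 bp apart, one half can prefer completely different bases, and that half contributes to reporter activity in overexpressing protoplasts. My controls could therefore contain working dimer sites.

I'll keep string matching for wide pairs. For tight ones I want full-length SELEX matrices with neither half tied to the monomer, so I'll request that run now.

With peaks alone, my first thing to try is aligning and orienting the monomer matches, then seeking non-consensus words enriched in the tight partner's position relative to matches outside peaks. I must reserve some peaks beforehand. If a word recurs, I'll build a matrix from those sites and compare hits in reserved and shuffled peaks at p = 0.00001. Editing the odd half's informative bases should reduce hits severalfold. Otherwise I may just be detecting the normal half. Candidates then need the precision–recall comparison against monomers alone, and gel-shift titrations with intact, mutated-half and single-site probes.

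I'll draft the wide-pair mutants now and hold the order until I've scanned all twelve promoters with tested dimer matrices.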